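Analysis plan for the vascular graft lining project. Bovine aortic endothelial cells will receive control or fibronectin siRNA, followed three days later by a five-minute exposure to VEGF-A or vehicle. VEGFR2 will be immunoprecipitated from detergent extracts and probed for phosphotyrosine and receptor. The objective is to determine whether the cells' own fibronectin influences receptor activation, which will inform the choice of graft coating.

These band intensities arise from two pools mixed at lysis: surface VEGFR2, which was exposed to ligand, and internal VEGFR2, which was not. Depleting a matrix protein may redistribute receptor between them while leaving the total intact. Phospho/total would then understate activation per accessible receptor if the surface fraction fell, and overstate it if that fraction rose.

Every run will therefore include unstimulated sister cultures for surface biotinylation and streptavidin capture. Three quantities will be expressed relative to that run's siRNA control: vehicle-subtracted phosphotyrosine per precipitated receptor (R), surface VEGFR2 per surface loading control (S), and input VEGFR2 (T). Activation per surface receptor, R × T/S, will be computed before averaging and tabulated with R and S.

Acceptance requires a blank no-biotin lane, no captured cytosolic marker and a stable loading control. The index assumes that phosphorylation scales with the starting surface pool. Support for it is limited to a different receptor in culture, so no direction of shift is presumed. Migration will be assayed separately, because the index need not predict cell behavior.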